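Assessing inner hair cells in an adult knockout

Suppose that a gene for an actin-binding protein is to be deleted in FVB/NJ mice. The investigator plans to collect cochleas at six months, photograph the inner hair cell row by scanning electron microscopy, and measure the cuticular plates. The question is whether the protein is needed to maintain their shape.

Plate areas are obtained by tracing surface outlines, which reveal nothing of the interior. Different conditions can therefore give the same number. In one FVB/NJ colony, wild-type plates are enlarged and knobbed at four months, and their areas do not distinguish them from plates swollen by diap3 overexpression. By six months they can overhang supporting cells. Whether this is ordinary aging or pathology tied to strain or housing remains unsettled.

The essential comparison is thus with six-month wild types. Prepare at least three cochleas per age and genotype, holding colony, processing, position and angle constant. Calculate the fraction of cells affected separately for plates and bundles.

Test the damage criteria blind on these controls and on wild types aged one to two months. Retain surface scoring when both are seldom flagged. When young plates are frequently flagged, review criteria and preparation and repeat. When only older plates are, compare same-age knockout and control interiors by transmission electron microscopy of matched radial sections. This is feasible, though not proven to discriminate at six months. With frequently flagged controls, claim a maintenance defect only on evidence beyond enlargement.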